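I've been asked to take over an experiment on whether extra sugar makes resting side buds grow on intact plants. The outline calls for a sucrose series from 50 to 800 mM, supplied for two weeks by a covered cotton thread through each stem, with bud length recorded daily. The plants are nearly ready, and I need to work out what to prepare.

What catches my eye is that the series crosses 300 mM while everything is fed through cotton. At that strength sugar can crystallize along the thread, covered or not, presumably through evaporation. I wouldn't know what the top groups had received. Stopping at 200 mM would discard the doses I most need to test, so I need two routes.

Up to 200 mM, I can pass the wick through a 0.5 mm hole roughly 5 mm under the node and watch for deposits.

For 300–800 mM, I'll let the leaf at that node drink directly. I'll prop a filled 1.5 mL tube alongside, take off every leaflet but the basal pair, and dip the newly cut rachis, the central stalk, before air gets in. It has to stay submerged, which means regular refills. At one week I'll shorten it by 0.5 cm and dip it again immediately. Weighing tubes against an evaporation blank will tell me whether to recut early.

Two kinds of wound mean two sets of osmotically matched mannitol controls and no shared dose-response curve. I also want a wick group on 50–500 µM benzylaminopurine to show that these buds can respond.

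Then I need proof of arrival. I'll supply about 3% of the sucrose as ¹³C-sucrose and harvest the bud's internode plus its two neighbors on days four and eight. With R as ¹³C/¹²C, δ¹³C (‰) = (R/0.0112372 − 1) × 1000, and water-fed plants set the baseline. That speaks only for the stem unless I collect buds too.

The cutoff comes from visual observation in one rose cultivar and probably shifts with humidity. I'll pilot our material, using the petiole if its leaves are simple, and confirm second-week uptake myself. If sugar still does nothing, I can say so only for our lighting.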